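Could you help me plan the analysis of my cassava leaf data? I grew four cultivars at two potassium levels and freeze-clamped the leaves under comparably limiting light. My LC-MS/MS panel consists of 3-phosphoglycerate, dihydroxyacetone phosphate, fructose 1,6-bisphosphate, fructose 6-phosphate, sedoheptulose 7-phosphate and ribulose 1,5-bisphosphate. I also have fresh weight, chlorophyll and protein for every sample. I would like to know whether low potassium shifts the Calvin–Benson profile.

Normally one compares calibrated totals, which can mislead in cassava or maize when sedoheptulose 1,7-bisphosphate (SBP) is included. Much of that signal stays unlabelled in ¹³CO₂, and standards cannot reveal this, so it needs a labelling check or an analysis without it.

Your panel contains no SBP, so go ahead with your totals. Compare potassium treatments within each cultivar, expressing amounts per fresh weight, chlorophyll and protein, and as shares of the panel's total carbon. Put most trust in the shifts that hold on all four bases.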